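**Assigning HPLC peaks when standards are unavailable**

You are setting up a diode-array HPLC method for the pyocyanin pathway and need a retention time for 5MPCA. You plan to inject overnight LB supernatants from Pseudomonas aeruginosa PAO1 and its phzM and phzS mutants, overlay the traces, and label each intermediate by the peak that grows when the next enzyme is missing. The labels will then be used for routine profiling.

**Likely trouble:** The largest new peak in the phzS trace need not be 5MPCA. In some P. aeruginosa, a single strain at minimum, neither phzS mutants nor the parent build up much of it in overnight LB supernatant. Labelling by genotype could therefore attach its name to another metabolite. Reports from different labs conflict, so your PAO1 derivatives need their own test.

**Check:** Filter early and overnight cultures of the mutant and parent, grown in the medium you will profile. Analyse them by LC-MS, with the same column and gradient if these are compatible, and extract m/z 239.0815. Do not assign the peak from red colour.

**Remedy:** Take your reference from E. coli with constitutive phzA-G, phzM and a phzS gene frameshifted at T998, which does make 5MPCA. Grow it overnight in selective LB at 30 °C, filter it, and inject it beside empty-vector filtrate. This crude material can locate a peak but cannot calibrate concentration.

**Decision:** Enter the retention time of the mass-confirmed producer peak in your method, and label a PAO1 peak as 5MPCA only when both mass and retention match.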